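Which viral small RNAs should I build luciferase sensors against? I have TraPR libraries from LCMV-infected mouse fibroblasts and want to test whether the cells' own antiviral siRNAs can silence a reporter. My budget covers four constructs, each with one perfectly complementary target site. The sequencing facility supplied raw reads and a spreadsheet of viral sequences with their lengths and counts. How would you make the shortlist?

**Best answer:** Most people would pick the four commonest 21–23-mers. That risks choosing longer versions of LCMV's 20-nt 5′-end fragment, which TraPR retains and which appears largely Dicer-independent. Remap with soft clipping, counting clipped bases toward length, and list terminal reads with a non-templated 5′ G separately. Choose from the remaining 21–23-mers, including those at segment ends, where probable siRNAs are concentrated. This filter is an inference and may drop real Dicer products, so compare both lists against Dicer-deficient cells if you can.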